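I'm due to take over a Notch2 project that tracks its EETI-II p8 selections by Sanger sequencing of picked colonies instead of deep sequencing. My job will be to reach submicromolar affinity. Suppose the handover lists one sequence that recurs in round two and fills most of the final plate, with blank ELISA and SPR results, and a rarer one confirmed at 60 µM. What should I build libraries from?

Colony counts reflect survival through panning, which can retain binders too weak for my assays. Screening alone could thus cost me a parent with submicromolar descendants, although that has only one precedent.

I'll pan equal inputs of the frequent clone and unmodified scaffold, with and without Notch2, and titer unamplified. If recovery requires Notch2 and exceeds the scaffold's, I'll mature it beside the 60 µM binder. For both, I'll diversify the untouched loops on p8 before refining on p3, then choose among folded synthetic descendants by SPR.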